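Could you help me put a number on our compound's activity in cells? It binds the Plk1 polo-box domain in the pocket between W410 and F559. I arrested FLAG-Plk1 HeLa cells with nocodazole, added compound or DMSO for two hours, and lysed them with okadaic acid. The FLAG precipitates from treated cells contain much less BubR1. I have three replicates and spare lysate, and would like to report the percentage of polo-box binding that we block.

Base the percentage on phosphorylated PBIP1/CENP-U, and repeat the experiment with a Plk1 bait that resists your compound.

BubR1 docks only after Cdk1 phosphorylates it. Plk1 helps activate Cdk1, which is probably why inhibiting Plk1 can remove a third to over half of the BubR1 signal without any competition. Your nocodazole and okadaic acid do not guarantee protection. If indirect effects halved recovery, a true 50% block would read as 75%. PBIP1 is primed by Plk1 itself, so it is the better reporter.

1. Run precipitates and inputs on a gel that resolves PBIP1's forms, and use an antibody that detects the phosphorylated ones.
2. Quantify the slow-migrating species in each precipitate, subtract background, and divide by precipitated FLAG-Plk1 to get R.
3. Calculate F = R(compound) / R(DMSO). Apparent inhibition is 1 − F.
4. Measure shifted and underphosphorylated PBIP1 separately in the inputs. If the shifted form declines, shorten treatment or lower the dose, even if total PBIP1 is constant.
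5. Make FLAG-Plk1 F559D, which suits your pocket at a cost of slightly under twofold in peptide affinity. Verify in vitro that it binds phosphopeptide and resists your compound, since a binding-dead mutant cannot expose indirect losses.
6. Run both baits together. F should fall with wild type and stay near 1 with F559D. Any loss from fully resistant bait is indirect or off-target.

You can estimate direct inhibition as 1 − F(wild type) / F(resistant), but this correction is untested and assumes equal, multiplicative indirect effects in both lines. Keep the input check regardless, because resistant bait can continue priming PBIP1 while priming fails in wild-type cells.

The evidence for this approach is narrow, and other labs' results are mixed. Probe the F559D precipitates for BubR1 too, to see whether the indirect loss occurs in your hands.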